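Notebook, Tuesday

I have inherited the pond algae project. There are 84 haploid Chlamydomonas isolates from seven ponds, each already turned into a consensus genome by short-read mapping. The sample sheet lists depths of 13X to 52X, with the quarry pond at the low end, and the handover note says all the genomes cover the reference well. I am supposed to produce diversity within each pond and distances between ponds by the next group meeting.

These sequences came from placing reads on a reference and calling one base at a time. Divergent reads map less readily, and callers can favor the reference when evidence is sparse. My shallower isolates may therefore look too alike, however well they cover the genome. The quarry pond could seem impoverished for that reason alone.

My first instinct is to keep only columns called in everyone. But variable columns are the likeliest to fail, and I would give each 84 chances. I could lose most of the variation and mistake the flattened depth trend for success. I need to select isolates and live with gaps.

First I'll mask each genome, excluding reads under mapping quality 20, calls under consensus quality 30, heterozygous calls, anything within 5 bp of an indel and long stretches shared with relatives. A pair's distance will be mismatches over positions called in both, including invariant ones.

Next comes the important figure: depth against distance to the reference, and against mean distance to a fixed panel about equally related to all ponds. Where it levels off is my minimum depth. I know of no established value for algae. Above that minimum, within-pond averages give π and between-pond averages give Dxy, arm by arm.

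If the quarry keeps fewer than two isolates, I'll divide its π by that of comparably shallow isolates from my best-sampled pond, using the same regions, and report only that ratio.

Then I'll replot. Should the remaining effect rival the pond differences, I'll fit a curve f and scale distances by f(standard depth)/f(observed depth).

If anyone wants a completeness filter, I'll raise it gradually and watch polymorphic sites, π and reference distance. Sinking per-site values mean it is stripping variation. Lastly, I'll recalculate without any admixed tracts or inverted chromosomes, and warn the group that absolute values may still run low.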